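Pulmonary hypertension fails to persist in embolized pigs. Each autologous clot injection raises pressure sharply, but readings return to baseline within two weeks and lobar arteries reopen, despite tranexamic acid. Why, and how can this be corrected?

Most likely the clots are still being cleared. Tranexamic acid slows fibrinolysis but wears off within hours and doesn't prevent retraction or recanalization. Pulmonary reserve hides what remains, since sustained hypertension generally requires losing over half the vascular bed. The initial spikes partly reflect vasoconstriction.

Switch to permanent obstruction. I'd pilot long silk, which lastingly plugs large arteries by itself, though it isn't widely validated. Flush in 15 cm size 0 strands singly with saline, 15 to 30 per session, treating left, right, then left a week apart and sparing the right cranial lobe. Acute RV failure can kill, so stop when mean pulmonary pressure exceeds 40, 45 and 50 mmHg respectively, the artery occludes, or systemic pressure or output falls.

The best established alternative is left pulmonary artery ligation followed by five weekly embolizations of right lower lobe branches with cyanoacrylate and Lipiodol. Flush the catheter with 5% dextrose so the glue doesn't set inside. Lobar coils with repeated 100 to 300 micron microspheres avoid surgery, but expect milder disease.

Add clot only if thrombus biology matters. Judge progress by resistance before each dose, and confirm persistence four weeks after the last.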